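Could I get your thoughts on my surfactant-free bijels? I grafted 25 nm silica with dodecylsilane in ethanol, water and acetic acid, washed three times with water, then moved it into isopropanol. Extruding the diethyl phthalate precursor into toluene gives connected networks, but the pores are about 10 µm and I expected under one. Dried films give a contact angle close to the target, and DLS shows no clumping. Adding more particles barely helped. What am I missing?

My best bet is that your particles are still acidic. Three water washes after acetic acid leave them near pH 3, and that low charge carries into isopropanol. It can make pores roughly ten times coarser while barely changing the contact angle or DLS size.

Redisperse a portion in water and bring it to a measured pH of 7 to 8 with 0.1 M NaOH. Avoid overshooting, as silica dissolves above pH 10. Then centrifuge and redisperse in isopropanol twice. Why charge helps is unsettled and the optimum depends on grafting, so compare with untreated particles, starting near 13% of silanols grafted at pH 8, or 17% at pH 7.

If that fails, check wetting, since loose silane can make a poorly grafted film look right. Wash a portion three times with ethanol or isopropanol, without drying it, and remeasure the angle. A marked drop implicates loose silane. Then add just enough water to some precursor to split it, and see where the particles go. If they stay in the aqueous phase, graft more heavily. If they enter the oil, graft less. I'd vary the silane dose in small steps alongside pH, and choose by fibre structure.

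The next suspect is slow solvent removal, especially if the pores are still fine at the edge and coarse inside. Spin fibres of 50 to 100 µm into plenty of fresh, water-saturated toluene. Keep the precursor only just inside the single-phase region and near the critical point, where a slight addition of water gives two roughly equal volumes.

Also check that enough dispersed silica reaches the precursor. Pore size scales inversely with attached particle volume, and about 16 wt% is a good starting load for submicron pores. Dry and weigh an aliquot of stock, since washing loses material. If your DLS was in dilute isopropanol, it could also miss clumping in the real mixture, so look for cloudiness or thickening there.

Do the pH adjustment first, then the wash and partition test, which take only an afternoon. If you're still stuck, run bare silica with CTAB through the same setup. Fine pores would put the blame on your particle preparation, and give you a working fallback if you can tolerate surfactant.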